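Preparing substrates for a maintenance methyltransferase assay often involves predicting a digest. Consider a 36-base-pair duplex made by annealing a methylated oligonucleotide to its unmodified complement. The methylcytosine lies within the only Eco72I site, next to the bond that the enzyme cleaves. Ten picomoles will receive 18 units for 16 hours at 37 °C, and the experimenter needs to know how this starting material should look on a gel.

Expect roughly half to be cut. Under these conditions, Eco72I digests unmethylated DNA completely and spares fully methylated DNA, but methylation of either strand alone gives only partial protection. Predicting an intact band from the methyl group's position, or from a modest calculated enzyme excess, therefore badly underestimates cleavage.

The figure of one half rests on limited evidence. Establish your own baseline by digesting the same duplex with neither strand, each single strand and both strands methylated. Repeat this calibration whenever the dose, time or flanking sequence changes.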